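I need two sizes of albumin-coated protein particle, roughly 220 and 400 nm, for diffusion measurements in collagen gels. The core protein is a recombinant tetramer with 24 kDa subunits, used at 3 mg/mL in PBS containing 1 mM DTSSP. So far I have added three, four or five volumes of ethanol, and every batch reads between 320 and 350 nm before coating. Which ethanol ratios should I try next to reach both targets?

Keep ethanol at 4:1 and change when and how much DTSSP you add. Crosslinker present during assembly can drive diameter upward, possibly through bridging, whereas the solvent ratio may do little.

For your smaller target, leave DTSSP out of the starting solution. Feed 4 mL ethanol into 1 mL protein over four minutes at 600 rpm. Centrifuge for 15 minutes at 15,000 × g, then sonicate into 1 mL PBS containing 3 mg/mL albumin. Fix core and coat together with 5 mM DTSSP for an hour at 4 °C. Quench with Tris (30 mM, pH 7.4, 15 minutes), pellet cold (20,000 × g, 30 minutes) and redisperse. Expect roughly 200 nm or slightly more, provided the unfixed cores survive, so assay protein recovery.

For the larger target, try 0.5, 1, 2 and 4 mM DTSSP during ethanol addition, then coat identically. Molar excess per subunit is DTSSP (mM) × subunit mass (kDa) ÷ protein (mg/mL), making your present dose eightfold. No general dose-to-size curve exists, so build yours from replicates, using the batch fixed only afterward as the baseline.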